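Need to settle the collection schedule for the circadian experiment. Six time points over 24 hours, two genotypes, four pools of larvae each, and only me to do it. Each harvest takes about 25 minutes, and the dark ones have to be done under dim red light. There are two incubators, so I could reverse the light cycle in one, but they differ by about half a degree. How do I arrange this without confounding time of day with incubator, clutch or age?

Use both incubators on opposite cycles, and split the experiment into four runs, swapping which one is reversed each time. Each run uses a fresh clutch and supplies one pool per genotype at every time point. Every time point then gets all four clutches and each incubator twice, so the half degree is balanced.

Assuming a 12:12 cycle, set the normal lights to come on at 07:00 and harvest at 09:00, 13:00 and 17:00 for ZT2, 6 and 10 (hours after lights on). Set the reversed lights to go off at 07:30 and harvest at 09:30, 13:30 and 17:30 for ZT14, 18 and 22. The offset gives you your 25 minutes. Collect both genotypes together, alternating which goes first.

Larvae will differ in age by only eight hours within a run. To stop the same time points always being oldest, shift both light programmes four hours later for runs three and four, keeping your harvest times. The normal incubator then gives ZT22, 2 and 6, and the reversed one ZT10, 14 and 18. Some age imbalance remains, so record age and stage at harvest.

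Use siblings or same-day crosses, randomise them at equal density, and entrain them on their final cycle from the embryo stage, for at least three days. Give each harvest its own dish, and keep dark dishes shielded whenever you open the door. Black out the room, cover indicator lights and prelabel tubes in black, since red ink disappears under red light. Match light intensity and log the water temperature in both incubators.

Process samples in batches by run, and include run and incubator in the rhythm model. On the first run, check that a known clock gene peaks when expected in the controls. If four runs is too many, do two with two separate clutches each, swapping incubators between them. If the reversed larvae entrain poorly, fall back on one incubator and overnight collections.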